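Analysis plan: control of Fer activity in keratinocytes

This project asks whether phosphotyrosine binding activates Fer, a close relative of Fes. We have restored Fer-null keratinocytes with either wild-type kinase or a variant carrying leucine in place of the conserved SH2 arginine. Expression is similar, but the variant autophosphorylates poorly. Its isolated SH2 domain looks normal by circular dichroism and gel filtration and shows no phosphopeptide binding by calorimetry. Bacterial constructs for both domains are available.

The blots will be interpreted only after we check the surface through which the SH2 domain is expected to activate the kinase. A pocket substitution can perturb that surface in a folded domain, which our present controls would miss. The evidence for this rests on one substitution in Fes, so we will test it in Fer.

1. We will list contact residues from an active-state model, because an autoinhibited form may use another surface.

2. We will record ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and variant domains, matching pH, salt, temperature and concentration. Both samples must be ligand-free, so that differences cannot reflect occupancy. Missing assignments will come from ¹³C/¹⁵N-labelled protein.

3. Good peak dispersion shows only folding, so we will compute Δδ = √[ΔδH² + (0.14 × ΔδN)²] for each residue, using shift differences in ppm. The nearly stationary peaks will define background. We will flag values about two standard deviations above it and all lost peaks.

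4. We will place flagged residues on the model. This is the deciding step. Changes restricted to the pocket support selective loss of binding. If they reach the interface, we will screen other pocket substitutions identically or test phosphopeptide stimulation of purified wild-type Fer.

5. We will probe the interface separately with a bulky substitution or charge reversal, verify unchanged peptide affinity and measure activity. We will start on the SH2 side, since kinase-domain changes may harm catalysis directly. Adjacent charges may need reversing together.

6. For a predicted salt bridge, we will also reverse the partner charge. Rescue would strongly support the contact and argue against misfolding.

If the leucine variant perturbs the interface, we will report that an intact pocket is required and appears coupled to that surface. Interface damage could then explain none, some or all of the lost activity, since shifts also sense nearby charge and do not prove a weaker contact in full-length Fer.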